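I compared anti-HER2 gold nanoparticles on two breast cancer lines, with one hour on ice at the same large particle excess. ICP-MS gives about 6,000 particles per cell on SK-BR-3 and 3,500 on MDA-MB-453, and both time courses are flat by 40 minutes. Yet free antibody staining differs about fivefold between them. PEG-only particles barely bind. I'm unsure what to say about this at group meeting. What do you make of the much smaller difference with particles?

My best bet is that particle binding is limited by accessible space, so it no longer tracks receptor number. Each particle can cover or engage several HER2 molecules, especially in clusters, so extra receptors add little. Multivalent binding also holds particles efficiently on the lower expressing line. Your PEG control and flat time courses argue against general stickiness and slow binding.

Before the meeting, divide the counts by cell surface area and multiply by the particle's hydrodynamic footprint. Random packing stops near 55% coverage. On a smooth 15 µm cell, 6,000 particles of 100 nm cover only about 7%, so any crowding would be within receptor patches rather than across a full surface. Measure both lines' diameters, since size alone could explain a 1.7-fold difference.

The other candidate is that only a small fraction of particles is active, and SK-BR-3 exhausts it. That could flatten the time course even with most particles still free, though whether yours behave this way needs testing. Pellet the cells and repeat with fresh particles, running the PEG control alongside. Separately, double the dose and offer the used supernatant to fresh cells. Unchanged counts and a supernatant that still binds well support true saturation. If counts rise, compare the lines once further rounds add nothing. Add a block with excess free antibody to confirm specificity, and use electron microscopy if you need to see the patches.

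At group meeting, I'd say: "At this dose, particle binding differs 1.7-fold against fivefold for antibody, consistent with steric limits and multivalency. Next I'll check that the plateaus hold with fresh particles, then test whether lower doses or fewer antibodies per particle improve discrimination."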